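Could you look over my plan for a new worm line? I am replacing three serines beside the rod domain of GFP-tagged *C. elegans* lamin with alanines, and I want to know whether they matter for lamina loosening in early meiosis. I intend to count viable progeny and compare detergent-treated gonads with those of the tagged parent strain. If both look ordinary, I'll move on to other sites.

Before moving on, measure the rim-to-interior lamin ratio in gonads that have had no detergent. It normally falls at meiotic entry. The Ser32/Ser403 double alanine mutant lacks that normal fall, yet it is viable and extracts much like wild type, so it would pass both of your tests.

1. Image roughly five unextracted gonads per strain, taking single confocal planes of nuclei in the mitotic zone and transition zone.
2. Score them without knowing the strain. Subtract background, then divide each nucleus's rim intensity by its interior intensity.
3. Within each gonad, divide the transition-zone average by the mitotic average.
4. Verify that the parent strain shows a fall, and test the mutant directly against it. Your sample size is the number of gonads, which you should increase if confidence intervals are wide.
5. Carry out your planned extraction on separate gonads to help judge how severe any defect is.

Should both readouts match the parent, write that these two assays detected no effect. Should the fall be smaller despite ordinary extraction, report a partial defect and keep working on these serines.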